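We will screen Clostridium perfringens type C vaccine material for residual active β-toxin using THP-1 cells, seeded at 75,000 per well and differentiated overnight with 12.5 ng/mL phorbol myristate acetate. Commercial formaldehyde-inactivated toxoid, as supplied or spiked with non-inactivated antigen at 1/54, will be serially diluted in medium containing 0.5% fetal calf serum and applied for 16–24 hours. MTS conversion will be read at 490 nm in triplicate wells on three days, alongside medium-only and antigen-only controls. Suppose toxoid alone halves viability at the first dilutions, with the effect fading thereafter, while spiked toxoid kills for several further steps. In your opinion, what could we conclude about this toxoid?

I first ask what else in this toxoid could lower MTS conversion. Free formaldehyde might be roughly 0.01–0.05%, or 3–17 mM, whereas overnight exposure to roughly 0.1–0.3 mM harms many cultured cells. A tenfold dilution leaves 0.3–1.7 mM, and 0.5% serum offers little protein to scavenge it. Formaldehyde could therefore explain the whole early loss, fading by dilutions of tens to hundreds. Any thiomersal or aluminium adjuvant could add to it, and all would dilute away just as toxin does.

Does the spike distinguish these causes? Killing for several further steps, roughly 8- to 27-fold for three twofold or threefold steps, shows that added activity remains detectable beyond the background. But neither the spike nor my medium-only and antigen-only controls identifies that background, which could also hide a little real toxin.

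I would conclude that the toxoid is cytotoxic at high concentration, most likely from its formulation, and contains much less activity than the spike supplies. I could not call it either incompletely inactivated or toxin-free. I would repeat with a neutralizing anti-β-toxin antibody, an irrelevant antibody and a matched formulation blank. Specific rescue of unspiked wells would indicate residual toxin, but I expect only the spike's extra killing to disappear.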